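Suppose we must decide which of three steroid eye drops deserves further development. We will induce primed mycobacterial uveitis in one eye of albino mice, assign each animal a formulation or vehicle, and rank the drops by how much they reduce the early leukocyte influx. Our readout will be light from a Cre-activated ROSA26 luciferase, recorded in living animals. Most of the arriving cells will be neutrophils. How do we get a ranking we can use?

Your ranking depends on seeing inflammation in the vehicle group. The tempting neutrophil driver, S100A8-Cre, does not reliably distinguish inflamed from healthy eyes in these living mice, so good and useless drops could look alike. LysM-Cre gives modest contrast, strongest around day 2. Divide each eye's flux by head fur flux, subtract the uninjected eye's ratio from the injected eye's, and compare with baseline and primed PBS shams. A reduction means less relative myeloid signal, which you cannot convert into neutrophil numbers. Build the cohort on LysM-Cre, and compare your formulations on day 2.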